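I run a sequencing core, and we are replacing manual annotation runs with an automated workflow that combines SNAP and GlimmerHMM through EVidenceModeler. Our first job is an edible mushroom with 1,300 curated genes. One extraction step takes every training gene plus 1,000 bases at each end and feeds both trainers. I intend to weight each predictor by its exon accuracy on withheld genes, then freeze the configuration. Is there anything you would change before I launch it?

A quick launch could give SNAP a low weight for errors that your extraction step caused. Flank length can move its exon scores by up to around ten points, while GlimmerHMM is usually much less affected. Identical input can therefore handicap one predictor.

Make the flank a separate parameter for each trainer. Set aside one chromosome for final assessment and other curated genes for tuning. Have the workflow extract the same training genes at 250, 500 and 1,000 bases, update their coordinates, and stop if any gene disappears.

Build all six models and predict the chromosomes holding the tuning genes. Between curated start and stop codons, calculate the fraction of reference exons recovered exactly and the fraction of predicted exons that are exactly right. Keep each program's best length, provided it also leads after resampling the training genes. Only then assign weights and assess the reserved chromosome once.

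Little is known about how well preferred lengths transfer between genomes, so rerun this stage for each new species or enlarged training set.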